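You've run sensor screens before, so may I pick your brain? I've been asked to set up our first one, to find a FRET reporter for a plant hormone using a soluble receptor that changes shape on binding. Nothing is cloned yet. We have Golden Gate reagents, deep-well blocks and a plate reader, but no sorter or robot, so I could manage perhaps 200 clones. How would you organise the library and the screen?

I'd build a small, designed library and screen it in E. coli lysates. Two hundred clones is enough for a useful first attempt if you spend about half on overall geometry and half on improving the best hits.

1. Check that the receptor expresses solubly and binds hormone without a partner. If it normally recruits a co-receptor, include designs fusing the two, as in the ABACUS and GPS sensors.
2. Make Golden Gate parts for donor, linker, intact receptor, linker and acceptor in a His-tagged vector. Start with these terminal fusions even if the ends sit together and barely move, since FRET also responds to fluorophore rotation. Use mTurquoise2, mVenus and circular permutants of each, including cpVenus173, to vary the orientation.
3. Combine four receptor variants (homologues or truncations), five donors and five acceptors, with five-residue linkers. That gives 100 designs. Try every pairing, as the best is hard to predict. Assemble them individually, since random picking wastes wells on duplicates.
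4. Grow 1 mL cultures in autoinduction medium, with a few hours at 37 °C followed by one to two days at 20 °C. Include empty vector, donor-only and a receptor-free FRET fusion on every plate.
5. Lyse with lysozyme and freeze-thaw in buffered saline at pH 7.4, then spin. Excite at 430 nm and read at 475 and 530 nm before and after adding hormone, with matched solvent wells. Use 10 to 100 µM if solubility allows, and check the stock's pH, as acidic hormones can quench the acceptor.
6. Regrow anything changing by more than about 5% and three times the control standard deviation, with the channels moving oppositely. Sequence, purify and titrate the best few.
7. Spend the remaining clones on the top two designs, trying three linker lengths on each side, say 0, 4 and 8 residues, then varying one or two linker residues. Make a non-binding mutant as your control.

A reproducible 10% change is a good starting point. Terminal fusions won't suit every receptor, so if clones are bright but unresponsive, try inserting one fluorophore into an exposed loop away from the binding pocket. Don't choose it on movement alone, and recheck binding, because a bulky insertion can disturb folding or closure. If clones are dim or insoluble, try other homologues or expression in yeast, which often suits plant proteins better.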